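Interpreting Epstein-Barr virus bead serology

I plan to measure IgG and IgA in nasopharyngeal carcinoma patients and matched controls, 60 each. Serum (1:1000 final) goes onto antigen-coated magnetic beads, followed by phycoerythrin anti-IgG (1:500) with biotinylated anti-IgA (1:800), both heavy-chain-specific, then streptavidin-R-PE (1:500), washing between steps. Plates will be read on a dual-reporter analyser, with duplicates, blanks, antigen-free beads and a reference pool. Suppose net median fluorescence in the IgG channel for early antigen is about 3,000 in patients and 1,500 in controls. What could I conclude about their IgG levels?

Let's draw one bead and follow the labels. Bound IgG picks up anti-IgG carrying phycoerythrin. Bound IgA picks up biotinylated anti-IgA and then streptavidin-R-PE, which is also phycoerythrin. We now have the same fluorophore on both classes, so even a dual-reporter analyser will put both signals in the PE channel. Blanks, antigen-free beads and the reference pool could all look fine.

Could the IgA contribution be too small to matter? We cannot assume so. IgA against early antigen is characteristically raised in nasopharyngeal carcinoma and low in controls, and biotin-streptavidin detection amplifies it. Our 1,500-unit gap could be mostly IgG, mostly IgA or a mixture. IgG probably is raised too, but these readings cannot tell us by how much.

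We might also wonder whether the two detection antibodies crowd each other on the bead. They bind different heavy chains, and at 1:1000 serum the surface is unlikely to be packed, so that should be minor beside the shared label.

So we can conclude only that combined IgG and IgA signal against early antigen is about twice as high in patients, and we cannot assign that difference to IgG. Before running the samples, we should replace streptavidin-R-PE with a conjugate suited to the second reporter, such as streptavidin-Brilliant Violet 421, and confirm separation with wells containing each detection system alone. Alternatively, we can keep these reagents and measure IgG and IgA in separate wells.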